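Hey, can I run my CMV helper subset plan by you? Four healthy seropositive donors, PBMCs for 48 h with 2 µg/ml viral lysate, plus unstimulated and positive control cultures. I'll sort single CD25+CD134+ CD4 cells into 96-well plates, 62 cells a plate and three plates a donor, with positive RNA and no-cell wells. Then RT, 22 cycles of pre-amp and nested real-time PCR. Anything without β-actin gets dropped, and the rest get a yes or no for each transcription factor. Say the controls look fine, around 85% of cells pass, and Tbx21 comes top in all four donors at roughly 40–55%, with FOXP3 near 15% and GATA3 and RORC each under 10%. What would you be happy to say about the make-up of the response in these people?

If a Th1-leaning reading proved wrong despite clean controls, the fault would have to lie in something those wells cannot see.

One candidate is variation between plates, since abundant control RNA could amplify on a plate that misses scarce transcripts. However, failed sorting mostly removes wells through the β-actin filter, and weak amplification tends to lower all targets together. Reversing a roughly threefold lead would require a large, gene-specific bias recurring across four donors and twelve plates, which is unlikely. With about 53 passing cells per plate, sampling alone will often shift Tbx21 by seven points or so.

Further back is reverse transcription. A cell can pass on β-actin while its few transcription factor messages go undetected. This probably lowers the percentages, but GATA3 or RORC would have to be detected at least four to five times less efficiently than Tbx21 to hide an equally large population. That is possible but improbable, especially as CMV memory is characteristically Th1-biased.

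Earlier still is the culture. Two days of activation can induce FOXP3 in conventional human T cells and reinforce Tbx21, and some bystanders may enter the gate. Low unstimulated background and a strong existing memory response make a wholly culture-generated Tbx21 lead unlikely. Induction could, however, account for a good share of the smaller FOXP3 fraction.

It would be fair to say that, in these four donors, the CD4 cells responding to CMV lysate are predominantly Th1-like among the subsets assayed. Tbx21 was detected in roughly 40–55% of evaluable cells, FOXP3 in about 15%, and GATA3 and RORC in under 10% each. These are transcript detection frequencies after 48 hours of stimulation, with about 160 cells per donor giving a rough margin of eight points either way for Tbx21. Cells with no detected factor should remain unclassified, any overlaps should be reported, and the FOXP3-positive cells should not be called regulatory T cells without further evidence.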